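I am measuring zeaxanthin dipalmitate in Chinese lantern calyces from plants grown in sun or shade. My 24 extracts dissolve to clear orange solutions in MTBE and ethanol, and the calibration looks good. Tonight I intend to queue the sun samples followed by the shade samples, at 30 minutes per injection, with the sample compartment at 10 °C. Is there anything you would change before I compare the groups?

Run that way, your data could show that shade halves the pigment even if it has no effect. The shade vials wait six hours longer, and this ester can gradually disappear from chilled solutions that looked clear at the bench. Crystallization is the likely explanation, although it has not been shown directly.

Hold the compartment at 20 °C, and rely on 0.1–0.2% butylated hydroxytoluene for protection against oxidation. Keep any undissolved extracts dry at −20 °C until needed. Then take them up in one volume of MTBE, add two of ethanol, and filter, starting with 0.9 mL per 50 mg of tissue.

Use tonight to inject your strongest extract every hour for twelve hours, beginning immediately after loading. Fit area against time and express drift as 100 × slope / intercept, in percent per hour. If the ester declines, mix the vial at room temperature and reinject it. A restored peak suggests precipitation and calls for dilution or more MTBE. When the response is flat, run the sun and shade samples in random order.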